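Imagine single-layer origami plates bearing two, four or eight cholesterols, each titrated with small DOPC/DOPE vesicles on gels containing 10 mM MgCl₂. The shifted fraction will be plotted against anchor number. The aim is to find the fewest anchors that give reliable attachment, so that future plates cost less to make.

Each plotted fraction counts plates held by cholesterol and plates merely adsorbed, as Mg²⁺ can allow. Adsorption would therefore make too few anchors look sufficient. With zero anchors, only adsorption remains, so test that plate with and without vesicles in your normal buffer. The check matters because labs report mixed outcomes, backed only by qualitative gels. If nothing shifts, use the planned series. Otherwise, make the entire assay magnesium-free, with 500 mM NaCl in the samples, and pick an anchor number once folding is verified and the zero-anchor plate stays unshifted.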